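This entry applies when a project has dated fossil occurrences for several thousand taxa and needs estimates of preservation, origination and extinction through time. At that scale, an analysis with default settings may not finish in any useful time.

1. Run PyRate's Gibbs sampler without -mG (Gamma preservation heterogeneity). Together they can converge falsely, giving steady traces but very different preservation rates across replicates.
2. Compare ten age-randomised replicates bin by bin before pooling, because one chain's diagnostics describe only where it has been. The failure's frequency is unknown, so always look.
3. Repeat a manageable subset under both Gibbs and Metropolis-Hastings. With -mG off, they should nearly coincide.
4. Declare that lineages share preservation rates in this model, because matching samplers cannot justify that assumption.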